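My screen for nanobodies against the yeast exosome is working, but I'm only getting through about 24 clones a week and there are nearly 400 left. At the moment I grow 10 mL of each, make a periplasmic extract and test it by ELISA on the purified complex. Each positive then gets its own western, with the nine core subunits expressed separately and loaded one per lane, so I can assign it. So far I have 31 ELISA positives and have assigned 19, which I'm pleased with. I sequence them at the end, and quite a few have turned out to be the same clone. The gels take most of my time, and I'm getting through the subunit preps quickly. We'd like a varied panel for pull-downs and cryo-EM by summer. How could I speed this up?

Move to plates, sequence before assigning, and replace the westerns with a subunit ELISA.

1. Sequence any of the 31 positives still outstanding, group them by CDR3, and pursue one or two per family.
2. Grow the remaining clones as 1 mL cultures in deep 96-well plates, keeping glycerol stocks. Induce overnight, extract by freeze-thaw or osmotic shock, and run your usual ELISA. Four or five plates should take about two weeks, including sequencing the positives.
3. Assign only new families, coating 50 to 100 ng of each subunit per well, alongside intact complex and a blank. Include a few assigned clones to validate the assay. If a subunit coats poorly, use dot blots.
4. Purify representatives and bin them by competition on the intact complex, then test pull-downs from lysate and comigration on size exclusion.

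Keep any clones that bind the complex but no single subunit, including those among your 12 unassigned. They may recognize folded surfaces or subunit interfaces, which westerns usually miss, and could be your best cryo-EM reagents. Subcomplexes or the structure itself can place them.

If the first two plates give mostly familiar families, stop screening and repan with your dominant nanobodies added to mask their epitopes. About 10 to 15 distinct binders would make a good panel.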